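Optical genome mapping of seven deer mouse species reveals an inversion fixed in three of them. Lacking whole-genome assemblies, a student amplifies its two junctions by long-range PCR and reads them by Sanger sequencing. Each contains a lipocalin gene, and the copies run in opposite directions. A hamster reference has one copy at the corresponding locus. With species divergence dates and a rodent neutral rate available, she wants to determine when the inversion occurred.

Such junctions arise when staggered-break repair duplicates sequence during an inversion, or when an inversion cuts between tandem genes that were already diverging.

**1. Does the single hamster copy establish that both changes happened together?**

No. Tandem duplication could have followed the split from hamsters. Preferring one event is also unsafe, because breaks between existing duplicates are too common to ignore, although their frequency is not well established.

**2. How should she obtain the date?**

She should mark the optical-map arrangements on the dated tree. The inversion lies between the three carriers' common ancestor and their divergence from the closest noncarrier, unless ancestral polymorphism makes it older.

**3. What can the Sanger reads add?**

They date the duplication through T = K/(2r), where K is corrected synonymous divergence for intact genes and r is the rodent per-lineage rate. This is an approximate maximum for the inversion, provided gene conversion did not continue afterward. She should equate the two ages only if T fits her interval and alignment with uninverted sequence reveals staggered-break features, such as duplicated intergenic DNA and truncated genes.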